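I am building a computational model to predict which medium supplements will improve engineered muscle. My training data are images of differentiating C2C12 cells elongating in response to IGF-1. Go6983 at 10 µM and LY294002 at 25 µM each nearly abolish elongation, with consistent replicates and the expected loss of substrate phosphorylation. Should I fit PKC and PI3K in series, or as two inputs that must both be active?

Establish that both nodes belong before choosing their wiring. Your drugs reportedly share an effect on L-type calcium channels, which differentiating muscle cells express. A single channel effect could produce your images while both blots change exactly as expected. Either model might then fit well and recommend the wrong supplements.

Give priority to a second, chemically unrelated inhibitor for each kinase. For PI3K, use wortmannin at up to 1 µM, replenish it, and confirm that phospho-Akt stays low. Elongation that persists despite kinase suppression makes the original hit probably off-target.

On the same plates, test nifedipine and diltiazem individually. Titrate all drugs with and without IGF-1, comparing the doses that affect shape and phosphorylation. Apply activators alone to test sufficiency, remembering that PMA misses atypical PKCs, and score gene responses separately.

Include a kinase only if independent perturbations agree, as they may here. Because concentrated channel blockers also have off-targets, a channel node needs knockdown evidence and calcium entry measurements under the kinase inhibitors. Meanwhile, model drug effects with their targets unassigned.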